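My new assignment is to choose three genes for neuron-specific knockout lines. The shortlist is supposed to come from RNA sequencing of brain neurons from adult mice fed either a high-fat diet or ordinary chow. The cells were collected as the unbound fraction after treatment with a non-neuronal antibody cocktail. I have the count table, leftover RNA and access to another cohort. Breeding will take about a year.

Most people would pick the largest fold changes, but those could reflect unequal carryover of endothelium or oligodendrocytes, sending me after genes neurons barely express. Although 90% purity is achievable, experience differs across laboratories. I will therefore check Pecam1, Cldn5 and Olig2 against Map2 in every sample.

If they show contamination, I will isolate afresh and verify the improvement. Endothelium calls for about 10 µL of CD31 MicroBeads with the anti-biotin beads, while oligodendrocytes warrant trying anti-O4 depletion beforehand. I will measure recovery, use low-input libraries for both diets if needed, and then rank genes.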